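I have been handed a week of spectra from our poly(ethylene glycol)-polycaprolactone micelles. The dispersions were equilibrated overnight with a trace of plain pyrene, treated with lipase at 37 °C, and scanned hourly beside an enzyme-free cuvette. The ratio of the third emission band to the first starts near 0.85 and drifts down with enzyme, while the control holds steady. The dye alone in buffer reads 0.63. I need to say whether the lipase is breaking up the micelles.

Data like these arise because dissolved pyrene partitions into hydrophobic cores, where its third band gains intensity relative to its first. As the cores disappear, the dye returns to water and the ratio drops.

Is there any reason to distrust that reading? There would be if these were poly(ester amide) particles with pyrene bonded to the chain ends. Those start at a water-like value of about 0.61, rise on degradation, and can peak and partly fall back, so I would have to follow the rise and time the peak. But my dye is unattached, and my intact micelles read far above buffer. It plainly starts in a less polar place, so the ordinary interpretation applies.

I will calculate R = I_III/I_I for each scan, plot it against time with the control, and mark the buffer value as the expected floor. A decline toward that floor, seen only with lipase, means that hydrophobic cores are being lost. I will report that the enzyme is breaking up the micelles.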